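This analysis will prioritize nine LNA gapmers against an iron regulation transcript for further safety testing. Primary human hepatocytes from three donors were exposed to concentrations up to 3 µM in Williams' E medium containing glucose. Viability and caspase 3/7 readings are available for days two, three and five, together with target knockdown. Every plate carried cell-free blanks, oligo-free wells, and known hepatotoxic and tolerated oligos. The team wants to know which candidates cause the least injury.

We will analyze the existing plates by the standard comparison with untreated cells. Glucose can conceal gapmer toxicity in hepatoma lines, whose glycolysis compensates for mitochondrial damage, and such screens call for glucose-free galactose medium. This study uses primary hepatocytes, which are already oxidative, so no medium change or repeat is planned.

For each donor and day, we will subtract the blank and divide each signal by the mean blank-corrected signal of the oligo-free wells. A plate will qualify if its untreated cells remained healthy and its reference oligos separated. Those references will determine the thresholds and the main time point before candidate results are examined.

Candidates will be flagged for concentration-dependent loss of viability or activation of caspases, then ordered by the lowest concentration that crosses a threshold. Donors will serve as the biological replicates, and disagreements between them will be reported.

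Unflagged candidates with adequate knockdown will advance. Our conclusions will cover direct hepatocyte injury, since these cultures cannot exclude immune-mediated toxicity.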